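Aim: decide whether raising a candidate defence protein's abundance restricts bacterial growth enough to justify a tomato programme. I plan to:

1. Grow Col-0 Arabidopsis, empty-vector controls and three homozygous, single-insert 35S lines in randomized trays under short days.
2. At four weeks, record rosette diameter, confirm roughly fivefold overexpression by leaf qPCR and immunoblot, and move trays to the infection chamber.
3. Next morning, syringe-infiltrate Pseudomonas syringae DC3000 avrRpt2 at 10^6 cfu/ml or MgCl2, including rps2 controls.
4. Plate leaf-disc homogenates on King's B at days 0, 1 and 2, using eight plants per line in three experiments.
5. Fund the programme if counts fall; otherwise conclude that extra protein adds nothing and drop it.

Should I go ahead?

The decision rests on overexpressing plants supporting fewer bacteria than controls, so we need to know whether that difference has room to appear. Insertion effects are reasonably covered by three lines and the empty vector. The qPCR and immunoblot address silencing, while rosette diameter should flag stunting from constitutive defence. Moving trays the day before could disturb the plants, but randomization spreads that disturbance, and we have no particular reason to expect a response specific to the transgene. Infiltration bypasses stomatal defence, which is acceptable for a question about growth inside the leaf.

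A difference in counts also needs a difference in protein, so when do we know that one exists? Only before infiltration. We then provoke a strong immune response, just the circumstance in which a native defence gene is likely to switch on. The transgene's output could shift in those stressed leaves too, although laboratories disagree about how 35S behaves there. Our fivefold advantage might thus shrink to almost nothing, and we would misread matching counts as showing that extra protein is useless.

I would proceed with one added check. At 14 to 20 hours and whenever we plate, we measure total candidate transcript and protein in infected and mock leaves of every line and Col-0, using references stable during infection. If the lines stay well above infected Col-0 without lowering counts, we can shelve the candidate. If they do not stay above it, a negative result is inconclusive.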